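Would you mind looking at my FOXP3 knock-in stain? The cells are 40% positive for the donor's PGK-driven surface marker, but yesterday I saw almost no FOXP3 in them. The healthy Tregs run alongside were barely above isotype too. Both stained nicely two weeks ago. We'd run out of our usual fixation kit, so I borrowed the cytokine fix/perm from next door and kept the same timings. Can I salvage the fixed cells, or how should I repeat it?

The borrowed buffer is almost certainly responsible, since your healthy Tregs failed too. Cytokine kits give poor access to nuclear FOXP3. Re-permeabilising spare fixed cells in transcription factor buffer is worth a try, but I wouldn't trust a negative or quantify it.

Repeat with fresh cells:

1. Stain with fixable viability dye and surface antibodies.
2. Fix in fresh eBioscience Foxp3 fix/perm, or your usual kit, for 30 to 60 minutes at 4°C.
3. Wash twice in the matching perm buffer.
4. Stain FOXP3 in perm buffer for 30 to 60 minutes, then wash twice in it.

Include healthy Tregs, unedited cells and an FMO. If the Tregs still fail, replace the antibody. Judge the knock-in only once they stain, because the PGK marker doesn't report FOXP3 expression.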